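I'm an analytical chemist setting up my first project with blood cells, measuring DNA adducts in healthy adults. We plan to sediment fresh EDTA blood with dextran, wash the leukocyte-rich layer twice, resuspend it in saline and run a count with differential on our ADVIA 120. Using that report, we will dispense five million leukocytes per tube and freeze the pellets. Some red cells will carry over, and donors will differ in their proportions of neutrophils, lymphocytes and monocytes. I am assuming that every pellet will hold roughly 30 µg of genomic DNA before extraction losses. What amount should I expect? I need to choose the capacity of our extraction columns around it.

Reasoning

A diploid human cell contains about 6.4 pg of DNA, so five million leukocytes should hold about 32 µg. For that to be badly wrong, either the cells would need a different DNA content or the tubes would need to contain a different number of nuclei than you think.

The differential hardly affects the first possibility. Neutrophils, lymphocytes and monocytes differ in size and nuclear shape, but all are diploid, and very few are replicating DNA in healthy blood. Mature red cells and platelets have no nuclei, and mitochondrial DNA adds little mass. Nucleated red cells are essentially absent in healthy adults.

The count is the more plausible route to a surprise, since you are giving a whole-blood analyser washed cells in saline. If carried-over red cells were counted as leukocytes, you would dispense too few nuclei. However, the ADVIA lyses red cells for its white cell measurements, and its primary count comes from the basophil channel, which mostly detects stripped nuclei. Its peroxidase channel provides a second count. Washing might shift the scatter patterns enough to disturb the differential, but your calculation needs only the total. Clumping could make aliquots uneven, although fresh EDTA blood, promptly processed and well mixed, makes a large error unlikely. Freezing damages membranes without removing DNA from the tube.

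I see no good reason to abandon your assumption, and am confident in expecting roughly 30 to 33 µg per pellet before extraction losses. Go ahead as planned, dispensing by the total white cell count. Choose columns rated comfortably above that amount, around 50 to 100 µg, and specified for at least five million cells.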